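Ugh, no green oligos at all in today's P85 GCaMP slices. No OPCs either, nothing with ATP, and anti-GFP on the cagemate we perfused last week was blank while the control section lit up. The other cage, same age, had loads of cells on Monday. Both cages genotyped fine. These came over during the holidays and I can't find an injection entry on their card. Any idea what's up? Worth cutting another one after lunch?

My bet is that this cage never got tamoxifen, assuming it's a CreER line. That fits the correct genotypes, the holiday transfer and the missing entry. Anti-GFP detects GCaMP regardless of calcium, so the blank cagemate points to absent expression rather than dim cells or bad slices.

I wouldn't cut another from that cage. Use one from Monday's cage after lunch if you can, and meanwhile:

- Ask whoever covered the holidays, and compare the tamoxifen log and cards for both cages. If these mice were dosed, check the batch, since poorly dissolved tamoxifen can fail.
- If the dosing looks solid, check ear tags and regenotype for both Cre and the reporter in case of a transfer mix-up. Save tissue from today's mouse now. PCR for the recombined allele in leftover brain can also show whether the stop cassette was removed.

If they were simply missed, the remaining mice should still be usable. A typical course is 75 to 100 mg/kg intraperitoneally in corn oil daily for five days, as your protocol allows. Wait two to three weeks and check one first. With an NG2 or Pdgfra driver, induction this late will label mostly OPCs initially, so don't pool them with mice induced young.

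Check any other cages from that transfer too.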